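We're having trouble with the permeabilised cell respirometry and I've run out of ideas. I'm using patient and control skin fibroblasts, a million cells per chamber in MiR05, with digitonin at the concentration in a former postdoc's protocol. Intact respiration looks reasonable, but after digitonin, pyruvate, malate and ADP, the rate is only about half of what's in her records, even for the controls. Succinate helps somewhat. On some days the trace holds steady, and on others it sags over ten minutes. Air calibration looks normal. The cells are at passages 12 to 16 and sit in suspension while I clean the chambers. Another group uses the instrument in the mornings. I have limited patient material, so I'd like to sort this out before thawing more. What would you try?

My best bet is that the digitonin dose is wrong for your stock and cells, since potency varies between lots. Too much damages the outer membrane and releases cytochrome c, which would fit the sagging. Too little leaves cells inaccessible to ADP and succinate.

One run with control cells should separate these. After pyruvate, malate and ADP, add 10 µM cytochrome c. A rise of more than about 15% suggests outer membrane damage, so use less digitonin. In the other chamber, add succinate and then more digitonin, where a rise means you were underdosing. Then titrate on fresh cells with 0.5 µM rotenone, 10 mM succinate and 2.5 mM ADP, adding digitonin in steps of 1 to 2 µg/mL and taking the lowest dose that gives the plateau. Make sure the stock is fully dissolved, and keep cell number fixed.

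The wait in suspension is my next suspect, and could explain the variation between days. Clean and calibrate first, then harvest and load promptly.

Third is inhibitor carryover, especially rotenone, which air calibration won't reveal. Reasonable intact respiration makes this less likely, but partial inhibition may only show at high flux. Ask what the morning group uses, and compare a run before theirs with one after. Wash chambers and stoppers with water, 70% ethanol, absolute ethanol for at least 15 minutes, then plenty of water. Keep separate inhibitor syringes.

If rates stay low, make pyruvate fresh that day, use a new neutralised ADP aliquot, and check that going to 5 mM ADP adds nothing. Add 10 mM glutamate too, as a clear rise points to limited pyruvate supply or oxidation. Failing that, try earlier passage controls and test for mycoplasma.

Check that her records used the same substrates and normalisation, since a twofold gap could simply be per chamber versus per million cells. I'd thaw patient cells once controls give steady, matching traces on three separate days.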